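It is tempting to say that bees have learnt every odour in a blend equally when they extend their tongues equally often to each. Dilute the odours well below training strength, however, and differences can appear. Probably a strong scent triggers the response even from a faint memory. Wherever a little is enough, a full response cannot tell us how much lies behind it.

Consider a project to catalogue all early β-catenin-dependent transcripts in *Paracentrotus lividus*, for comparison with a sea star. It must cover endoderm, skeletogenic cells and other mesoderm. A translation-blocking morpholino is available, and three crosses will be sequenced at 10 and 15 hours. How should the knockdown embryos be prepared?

A morpholino stops new synthesis but leaves whatever protein preceded it. That remainder corresponds to the bee's faint memory, and an easily activated gene to the extended tongue. Because β-catenin translation surges at fertilization, treating zygotes risks dropping the least demanding targets from the catalogue.

Which targets those are has to be learnt from the urchin itself. In *P. lividus*, skeletogenic genes depend on β-catenin, yet reach roughly control qPCR levels after only 20 minutes of its translation, even in embryos destined to be animalized. Therefore inject the morpholino into unfertilized eggs, then add sperm, and raise control-injected siblings from each cross. Before sequencing, confirm by qPCR that *alx1* and *tbr* are lost, because reduced *foxA* would follow a late block too.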